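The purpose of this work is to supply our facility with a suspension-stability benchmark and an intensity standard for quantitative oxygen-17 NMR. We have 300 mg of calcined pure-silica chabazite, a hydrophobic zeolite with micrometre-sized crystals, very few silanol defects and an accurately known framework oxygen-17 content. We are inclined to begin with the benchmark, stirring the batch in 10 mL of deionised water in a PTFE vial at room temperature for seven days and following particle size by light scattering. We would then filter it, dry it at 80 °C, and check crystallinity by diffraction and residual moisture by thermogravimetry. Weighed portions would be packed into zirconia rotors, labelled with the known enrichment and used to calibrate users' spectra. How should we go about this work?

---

The enrichment on your rotor labels would be the value from before a week in water, so it matters whether anything in that week changes the oxygen-17 per milligram.

Dissolution should not. Even at the solubility of amorphous silica, roughly 100 mg per litre, 10 mL would take up about 1 mg of your 300, and you weigh the portions afterwards. Retained water could add mass and lower the signal per milligram, but thermogravimetry lets you correct for that. Stirring might chip crystals, yet light scattering would follow the size change, and smaller crystals contain the same isotopes.

Oxygen exchange is harder to dismiss. Water can open a silicon-oxygen-silicon bridge, which can then close again with the water's oxygen in place of the original. Zeolite frameworks can exchange oxygen this way in liquid water at room temperature without losing crystallinity. Your material's hydrophobicity and scarcity of silanols should slow this, perhaps greatly, but chabazite's windows are wide enough for water, and a small population moving in and out for seven days could reach many sites. Your batch holds about 10 millimoles of oxygen against about 555 in the water, which is only 0.04 percent oxygen-17. Exchange would therefore remove label almost irreversibly, and full equilibration would leave under two percent of the original excess.

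Neither of your checks would notice, since an exchanged crystal gives essentially the same diffraction pattern and moisture loss. Even the NMR line would keep its shape and simply be weaker. If a tenth of the label went, every user's calibrated oxygen-17 content would come out about eleven percent too high.

I cannot say how much exchange your crystals would undergo, but I consider the risk too substantial for an intensity standard. Split the batch before any of it gets wet. Pack the rotors from the untouched portion, with your moisture correction, and store them dry. Run the benchmark on the remainder, and keep that recovered powder out of calibration use.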